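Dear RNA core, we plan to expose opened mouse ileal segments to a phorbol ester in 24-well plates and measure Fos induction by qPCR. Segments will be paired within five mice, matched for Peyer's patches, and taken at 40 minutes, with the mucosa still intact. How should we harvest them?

Dear colleague, many would worry that the exposure is too brief, but Fos is an immediate-early gene and typically rises within that time.

More relevant is that harvesting separates tissue from a liquid that gets thrown away. Such steps mislead when a distinctive part of the sample has moved into the liquid. Lipid vesicles fused in oil-borne droplets, for instance, emerge short of certain lipids, possibly because the oil takes them.

In overnight ileal cultures, villi fall into the medium and can take the whole detectable response along, leaving an apparently unresponsive wall. That requires detachment, however, and at your harvest the villi will still be on the segment.

Simply lift each piece into lysis buffer, homogenize it promptly, and compare it with its matched control. One tube per segment will do.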